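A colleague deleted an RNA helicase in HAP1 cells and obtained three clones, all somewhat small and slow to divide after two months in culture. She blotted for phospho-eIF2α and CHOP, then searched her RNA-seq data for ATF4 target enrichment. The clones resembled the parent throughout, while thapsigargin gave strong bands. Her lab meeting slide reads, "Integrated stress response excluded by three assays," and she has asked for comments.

Cells under mild, lasting stress can translate extra ATF4 while phospho-eIF2α, CHOP and target transcripts look normal. Adaptation may dampen these markers together, so their agreement cannot exclude activation. Her thapsigargin lane establishes only that she can see a large response. The slide should read, "Markers unchanged; low-level activation remains possible."

She should transduce parent and clones, at under 50% efficiency, with mCherry preceded by ATF4's two upstream open reading frames. GFP from a second copy of the same promoter controls for promoter activity and overall translation. After sorting the lines identically, she should apply vehicle or the inhibitor ISRIB (500 nM, 24 hours) and record at least 5,000 single cells per sample by flow cytometry on four days.

Each sample's score is its median per-cell mCherry/GFP divided by that of the same day's vehicle-treated parent. Activation requires scores consistently above 1 across clones that fall back with both ISRIB and helicase re-expression. The evidence for this approach is thin and supplies no cutoff, so she should inspect each color and test whether ISRIB affects the clones more than the parent.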